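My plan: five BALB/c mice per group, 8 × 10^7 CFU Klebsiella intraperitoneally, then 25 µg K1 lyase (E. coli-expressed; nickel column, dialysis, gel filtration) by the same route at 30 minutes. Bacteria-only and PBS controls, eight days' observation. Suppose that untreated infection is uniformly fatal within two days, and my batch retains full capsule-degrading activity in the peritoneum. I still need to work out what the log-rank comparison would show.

The obvious reading is that treated mice will survive longer. Stripping the capsule exposes Klebsiella to complement and phagocytes, and dosing the same compartment at 30 minutes reaches the bacteria early. The comparison of interest is lyase against bacteria-only, with the uninfected PBS group checking the injection procedure.

If all five treated mice outlast all five controls, the log-rank chi-squared will be roughly 9 to 10 on one degree of freedom, giving p of about 0.002 to 0.003. The approximation is crude with groups this small, but an exact test would still give about 0.008. One or two deaths after day two would leave that separation intact, whereas treated deaths among the earliest control deaths could cost significance.

What could undo the interpretation is endotoxin carried over from E. coli, since none of my purification steps specifically removes it. It would have to either kill treated mice or protect them independently of the enzyme. However, the inoculum itself carries very roughly a microgram of LPS, and more as it grows, while carryover in 25 µg of column-purified protein is probably in nanograms. That is far below a lethal dose, and protection by LPS priming generally needs exposure hours to days before challenge.

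The straightforward reading holds. I expect significantly longer survival with lyase, probably with most treated mice alive on day eight, although five per group will estimate that proportion only loosely.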